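A metabolic engineer would naturally suppose that if anchoring one enzyme on yeast fat droplets boosts a pathway, anchoring its partners will help further. The combination can instead make less product than the best single anchor, probably because the droplets have only so much surface. More generally, anything added to assist a process may also draw on a resource that the process cannot spare.

**Worked case: a dimer for spectroscopy**

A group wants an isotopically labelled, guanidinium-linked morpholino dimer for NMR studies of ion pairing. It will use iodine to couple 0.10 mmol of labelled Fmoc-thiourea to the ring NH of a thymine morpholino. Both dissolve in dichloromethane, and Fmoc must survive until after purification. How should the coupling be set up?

The assistant still to be chosen is the base, and the resource is the labelled carbodiimide that it helps to generate. The morpholino needs that intermediate as the best enzyme needs droplet surface. A base with an NH can claim it as well, carrying expensive label into waste. The usual choice for primary amines, 2,2,6,6-tetramethylpiperidine (TMP), does exactly this. Although heavily hindered, it competes with a morpholino NH, and its adducts become the major side products.

An extra anchor can simply be omitted, whereas a base must be replaced. Choose N-ethylmorpholine, whose tertiary nitrogen cannot give a stable guanidine. Do not ration it for the sake of Fmoc, which survives the large excess that improves the yield. Start with 0.11 mmol of morpholino in 2–4 mL of dry dichloromethane. Add 0.12 mmol of iodine, then 127–253 µL of N-ethylmorpholine, and finally the thiourea, and stir at room temperature until that is consumed.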